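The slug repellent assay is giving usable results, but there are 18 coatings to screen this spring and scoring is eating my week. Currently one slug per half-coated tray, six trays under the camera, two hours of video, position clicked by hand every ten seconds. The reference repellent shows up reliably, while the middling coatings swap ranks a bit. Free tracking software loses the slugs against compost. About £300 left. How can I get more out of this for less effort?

Score far fewer frames. Slugs move slowly, so positions ten seconds apart are largely redundant. Thin your existing data to one frame every two, five and ten minutes, and take the longest interval that preserves each slug's proportion of time on the coating. Five minutes would mean 24 calls per slug instead of 720. Extract stills with ffmpeg and score coated, uncoated or wall with one keystroke, blind to treatment.

Put some of the saved time into more slugs, since differences between individuals probably explain the rank swapping. Screen all 18 coatings with six slugs each, spread across days, then take the best four or five to about 20 fresh slugs each. Include the reference and a blank daily, and alternate the coated side. The middling coatings may be too similar to be worth ranking.

If you still want automation, try pale, damp capillary matting under diffuse light, which should give the free software enough contrast. Check that the reference still works on it. If compost is essential, sieve it, press it flat and try background subtraction, but return to stills if that takes more than an afternoon.

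I'd spend the money on six more trays and a second camera with a time-lapse mode, doubling your throughput.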